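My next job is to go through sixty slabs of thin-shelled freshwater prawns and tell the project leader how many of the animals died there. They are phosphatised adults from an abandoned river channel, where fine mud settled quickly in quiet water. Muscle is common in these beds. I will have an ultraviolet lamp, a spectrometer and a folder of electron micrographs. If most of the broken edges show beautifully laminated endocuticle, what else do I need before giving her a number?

I should base the number on body muscle. Moults of thin-shelled prawns can stay laminated right down to the fine inner laminae, so counting from the micrographs could turn shed shells into deaths. The evidence comes from just one freshwater species, but I have nothing validating lamination for mine.

Since these beds routinely preserve muscle, its absence carries some weight. I'll search each specimen in visible light and at 365 nm. Cuticle and muscle both glow, so I'll take emission spectra from spots of about 1 mm², with a 410 nm long-pass filter before the detector. I'll normalise each to its maximum and compare it with known tissues from this deposit. Phosphatised muscle can show an extra broad band at 500–700 nm.

Given the quiet, quick burial, a missing carapace supports moulting if the rest is articulated. Still, muscle can decay or never mineralise, and this procedure's accuracy isn't established. I'll give her three numbers: carcasses with muscle, probable moults with cuticle only, and indeterminate specimens, including any where lamination is all I have.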